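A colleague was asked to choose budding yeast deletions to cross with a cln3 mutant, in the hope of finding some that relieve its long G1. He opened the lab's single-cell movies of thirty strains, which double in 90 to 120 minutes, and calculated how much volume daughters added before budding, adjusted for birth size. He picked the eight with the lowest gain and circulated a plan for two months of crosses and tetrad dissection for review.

This shortlist could spend two months on strains that leave G1 no earlier than wild type. Adjusting for birth size does not remove growth rate: log gain equals specific growth rate times duration, and size-matched duration stays nearly constant over this range. His slowest strains could lose a quarter of their log gain with normal timing, or show low gain despite a real delay.

He should choose the parents again using elapsed time. For each strain, he needs at least 100 daughters born 100 minutes or more before the recording ends. He should make ten equal-width bins where the central 80% ranges of mutant and wild-type birth sizes overlap, then average the mutant-minus-wild-type differences in median G1 minutes. Strains worth crossing will score more negatively than wild-type replicates do, show reduced gain as well, and hold up with 300 daughters.

Treating genetic slowing like nutritional slowing remains an assumption. Before dissecting anything, he should at least check that wild-type duration curves agree across carbon sources covering these doubling times.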